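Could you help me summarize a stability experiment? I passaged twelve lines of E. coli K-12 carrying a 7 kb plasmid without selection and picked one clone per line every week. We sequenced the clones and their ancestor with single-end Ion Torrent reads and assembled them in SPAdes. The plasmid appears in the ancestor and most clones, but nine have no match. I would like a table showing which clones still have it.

Leave those nine cells blank until you have examined their reads. Whichever instrument supplies the data, SPAdes simplifies its graph before writing contigs, and an entire plasmid can drop out of both. In a time course, that looks exactly like biological loss. Successful assembly in the ancestor gives no guarantee for its descendants.

For each clone, align the trimmed reads against one reference containing its assembly and the plasmid. Work out the fraction of plasmid bases covered, then divide median plasmid depth by median chromosomal depth. Use the ancestor and plasmid-free K-12 to choose cutoffs.

A clone covered almost end to end at carrier-like depth has retained the plasmid. Try recovering it with plasmidSPAdes, although a failure there would not overturn the mapping. A faint signal could be contamination or a few carrying cells, so follow it up by PCR on the DNA you sequenced.

Where depth is good and plasmid-specific coverage is lacking, enter "not detected in the reads". Even then, the loss could have happened during the final culture or sample preparation.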